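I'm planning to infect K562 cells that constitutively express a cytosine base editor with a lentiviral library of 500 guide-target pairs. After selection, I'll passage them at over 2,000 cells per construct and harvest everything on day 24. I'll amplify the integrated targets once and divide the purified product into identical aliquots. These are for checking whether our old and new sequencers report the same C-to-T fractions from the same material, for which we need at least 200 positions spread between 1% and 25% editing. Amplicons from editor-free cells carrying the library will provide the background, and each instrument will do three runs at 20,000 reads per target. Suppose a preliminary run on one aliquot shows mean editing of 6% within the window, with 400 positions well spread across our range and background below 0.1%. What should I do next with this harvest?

Mean editing of 6% is on the low side for 24 days with a constitutive editor. Silencing of the editor, weak guides or recombination between guides and targets could each contribute, and that would matter if you were ranking guides. Your comparison, however, needs only a fixed set of molecules with a useful range of C-to-T fractions. You asked for 200 positions between 1% and 25%, and you have twice that, well spread.

Could those fractions be mostly error? Background below 0.1% is less than a tenth of your lowest level, so it cannot account for them, and the editor-free amplicons will show each instrument's own error floor. Counting noise is manageable as well. At 20,000 reads, a position edited at 1% yields about 200 edited reads, with a standard error of 0.07 percentage points, while at 25% the error is about 0.3 points. Three runs per instrument will tighten those estimates and show how much the runs vary. Positions within one target share reads and are not fully independent, but an editing window holds only a few cytosines, so your 400 must span many targets.

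Drift during passaging and bias during amplification could both move the fractions away from the editor's true activity. Your coverage of over 2,000 cells per construct keeps drift small, and in any case both happen before you divide the product. Each sequencer inherits exactly the same distortions, so they cannot create a disagreement between the machines. The same holds for whatever kept the editing modest.

Repeating the culture to raise editing would cost more than three weeks and might push useful positions above your 25% limit. I see nothing it would add to this test, and I am confident the material is suitable, whichever way the comparison turns out. Use this harvest, and send the aliquots and background controls through the three runs on each sequencer as you planned.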